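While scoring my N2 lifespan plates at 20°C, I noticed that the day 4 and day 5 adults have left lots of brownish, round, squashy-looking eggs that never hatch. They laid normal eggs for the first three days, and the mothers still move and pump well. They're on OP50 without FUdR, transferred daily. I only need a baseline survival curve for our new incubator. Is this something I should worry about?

No, this is normal. Those are almost certainly unfertilized oocytes. An N2 hermaphrodite makes only about 300 sperm and uses most of them in the first three or four days of adulthood at 20°C. She keeps ovulating for a while afterwards, and because the oocytes have no eggshell, they look round, brown and soft. Three days of normal laying followed by oocytes is just what you'd expect from healthy animals.

Keep these worms in the assay and carry on:

- Transfer daily until you see no more larvae on the old plates, usually around day 6 or 7, since a few late fertile eggs can hide among the oocytes.
- After that, score every one or two days and move the worms only once or twice a week, or if food runs low, to limit handling damage.
- Count a worm as dead when it doesn't respond to gentle touches on the head and tail. Censor any that bag, rupture or dry out on the wall.

Expect a median lifespan of roughly 15 to 20 days of adulthood, with some variation between labs. Since this is a baseline for the new incubator, leave a temperature logger on the shelf beside the plates, because a difference of a degree or two from the display will noticeably shift the curve.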